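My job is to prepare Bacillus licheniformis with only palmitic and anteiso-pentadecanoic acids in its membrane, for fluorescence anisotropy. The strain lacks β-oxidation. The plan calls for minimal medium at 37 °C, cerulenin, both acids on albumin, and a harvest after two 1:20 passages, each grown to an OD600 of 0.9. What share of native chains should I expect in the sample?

I needn't fear that the cells will burn the supplement as fuel, since they lack the pathway.

What bothers me is that the endpoint rests on a count of transfers. Counting tells me how far inherited material has been thinned, but says nothing about material made along the way. When the machinery that makes it is still present and merely inhibited, the calculated residue is a best case.

Here that is 1/400, or 0.25%, and any synthesis escaping cerulenin would raise it. I could end up assigning an anisotropy to a two-chain membrane that really contains several. In B. subtilis in heavy-water medium, clearance and adaptation take about five to eight such passages, though the evidence is thin and residual synthesis is only a proposed explanation. For my species and medium, that justifies suspecting more than 0.25%, but gives me no figure.

So I will let measurement set the harvest. At every passage I'll make fatty acid methyl esters and follow the unsupplied chains, especially the iso-branched ones, by GC/MS. Alongside I'll run a culture with cerulenin but no fatty acids. Growth there would mean a failed block, although a clear flask wouldn't exclude slow synthesis. I'll provisionally prepare medium for eight passages, recheck the inhibitor if the native peaks level off, and harvest once they are undetectable.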